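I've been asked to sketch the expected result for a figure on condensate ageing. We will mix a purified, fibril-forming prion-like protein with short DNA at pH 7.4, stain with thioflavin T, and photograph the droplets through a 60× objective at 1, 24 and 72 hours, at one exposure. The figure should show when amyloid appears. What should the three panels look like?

I'm tempted to draw dim, brighter, brightest. But that assumes the reporter is off in the starting material. Where it is already on, an early image can suggest product that isn't there, and later images need not look different when product arrives.

My first panel will already glow, probably because the viscous interior stops the dye twisting freely. The other two might brighten, but I can't predict that. Droplets can look just as round and just as bright after days in a sample that has made amyloid. That rests on visual judgement of one protein and has no established explanation. Even so, three matching panels would not justify the caption "no conversion".

So the photographs will document morphology, and I'll sketch two more panels. One will show bulk fluorescence from a sealed plate at constant temperature, with 20 µM dye, read every 15 minutes from mixing and corrected with a dye-and-DNA blank. There I expect a sustained rise, and its halfway point between fresh signal and plateau will supply the time. The other will pair fresh and aged negative-stain electron micrographs, which should show new, unbranched fibrils.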